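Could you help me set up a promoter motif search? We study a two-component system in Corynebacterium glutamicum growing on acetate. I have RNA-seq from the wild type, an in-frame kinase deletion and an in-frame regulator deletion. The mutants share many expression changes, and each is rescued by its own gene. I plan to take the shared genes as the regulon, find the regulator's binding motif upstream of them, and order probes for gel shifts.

Before searching, sequence a strain lacking both genes, because your shared list may contain many genes that do not need this system. Each mutant retains an unpartnered protein. A lone kinase may phosphorylate other regulators, while a lone regulator may collect phosphate elsewhere with no kinase to switch it off. Both could disturb the same genes. Complementation restores function and partnership together, so rescue cannot exclude this.

1. Make an unmarked, in-frame double deletion, and a derivative with both genes restored at near-native expression.
2. Profile these on acetate alongside the wild type and both singles, with biological replicates and matched empty vectors.
3. Define the candidate regulon from the double versus the wild type, and confirm that restoring the pair reverses the changes.
4. Set aside changes confined to the singles as possible side effects, and check neighbouring genes for construction artefacts.
5. Search the candidate promoters, then use your gel shifts to test direct binding.

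Evidence for this problem is limited and its frequency is unknown. Your list may survive intact, but find out before ordering probes.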